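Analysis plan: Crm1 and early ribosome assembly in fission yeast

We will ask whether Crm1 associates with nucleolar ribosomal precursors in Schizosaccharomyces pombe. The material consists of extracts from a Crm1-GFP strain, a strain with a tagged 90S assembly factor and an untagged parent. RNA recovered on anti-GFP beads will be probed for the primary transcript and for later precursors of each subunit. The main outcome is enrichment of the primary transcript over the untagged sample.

An empty Crm1 pulldown can reflect the buffer alone. In budding yeast, Tris/acetate/magnesium/Triton conditions that suit assembly factors can lose all Crm1-bound precursors, whereas a phosphate formulation recovers 35S, 27S and 20S without supplemental Ran.

Our primary binding and wash condition will therefore be 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. The basis for this choice is qualitative and may not transfer between species. Each extract will accordingly be halved and processed in both complete formulations, with one fifth of the beads reserved to measure bait capture.

We will interpret a missing primary transcript only where both the bait and its known pre-40S and pre-60S cargoes are recovered. Samples with bait alone will be classed as uninformative. The 90S bait must recover early precursors without later ones in the same buffer. Positive results will be reported as association, because EDTA leaves particle integrity uncertain.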